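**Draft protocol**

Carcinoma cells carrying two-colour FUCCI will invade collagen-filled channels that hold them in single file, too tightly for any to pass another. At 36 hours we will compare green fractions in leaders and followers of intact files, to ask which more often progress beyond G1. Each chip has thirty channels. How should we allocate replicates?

**Comments**

The replication plan depends on whether a merged readout will serve. Merging can hide unlike responses, as when steady touch ratings mask falling ownership of a rubber hand. In open matrix, followers can replicate and then overtake in G2, so leaders may divide most despite low EdU, while green blurs the pattern. Reports vary, so work in open gels needs a G2/S check by rank.

That exchange requires room to pass, which these channels lack. A green leader cannot have replicated as a follower and then overtaken, so keep the readout.

1. Seed chips from at least three independent cultures.
2. Calculate leader and follower green fractions for each culture.
3. Analyse the paired differences by culture, and use their spread to size the full experiment.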